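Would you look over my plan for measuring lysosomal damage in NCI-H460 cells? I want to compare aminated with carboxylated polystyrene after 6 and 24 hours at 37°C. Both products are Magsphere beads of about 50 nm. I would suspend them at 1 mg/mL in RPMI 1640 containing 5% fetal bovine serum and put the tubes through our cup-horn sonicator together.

Leave the aminated tube out of the sonicator. In your medium, cup-horn treatment aggregates that product immediately while leaving the carboxylated beads largely separate. You could end up crediting the surface for damage that depends on clumping.

Vortex the aminated suspension right before adding it to cells. It will contain mostly single beads, with occasional pairs and triplets. Give the carboxylated suspension 2 minutes in the cup-horn at 30 W and room temperature, alternating 20 seconds on with 20 seconds off. Record sizes by light scattering at dosing and at the end, because even vortexed aminated beads form aggregates, mainly under 100 nm, during 24 hours at 37°C.

The scientist writes back, "Do we know why sonicating would stick them together?"

The mechanism is unsettled, including whether it requires serum and whether the amines or another ingredient are responsible. Their measured surface charge drops almost to zero in this medium, but it takes sonication to trigger the immediate clumping. The fix doesn't depend on the explanation, so use freshly vortexed aminated beads.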